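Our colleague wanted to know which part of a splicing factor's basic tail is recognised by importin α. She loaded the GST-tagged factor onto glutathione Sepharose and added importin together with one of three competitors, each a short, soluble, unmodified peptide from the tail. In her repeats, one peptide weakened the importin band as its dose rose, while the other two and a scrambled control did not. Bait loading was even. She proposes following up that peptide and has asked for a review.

Bands fade like this when a competitor occupies the prey, leaving less to be captured by the bait. That reading becomes unsafe with divalent, photoswitch-linked tweezers, which can adsorb to Sepharose and appear inactive. Those are better compared by anisotropy in solution. Her competitors, however, are ordinary soluble peptides, with no tweezer or aromatic photoswitch to cause that trouble. The dose response, even loading and scrambled control support the usual interpretation. She should quantify the bands relative to bait and go ahead with the peptide she has chosen.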